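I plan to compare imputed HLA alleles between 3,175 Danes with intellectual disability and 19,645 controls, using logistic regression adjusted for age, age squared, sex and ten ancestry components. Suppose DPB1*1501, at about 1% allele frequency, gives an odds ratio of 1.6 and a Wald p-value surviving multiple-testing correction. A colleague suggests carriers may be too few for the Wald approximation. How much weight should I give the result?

The Wald approximation depends on the number of allele copies in the smaller group. At 1%, the 39,290 control chromosomes carry about 390 copies. The 6,350 case chromosomes would carry about 64 with no association, and about 100 at an odds ratio of 1.6. Serious sparse-data problems arise at counts around ten or fewer, and thirteen covariates place little strain on 3,175 cases.

These counts give a standard error of roughly 0.11 for a log odds ratio of 0.47. The resulting z is about 4.2, with p near 0.00003 and a 95% interval of roughly 1.3 to 2.0. The six-to-one imbalance makes the far tail slightly optimistic: a likelihood-ratio calculation on the same counts gives a p-value about twice as large. That matters only if the result barely clears the corrected threshold. Small-sample bias in the odds ratio should be around 1% or less, against a 60% elevation.

Imputation is less certain for uncommon alleles, but errors shared by cases and controls would generally weaken the association. Creating it would require nearly 40 excess false calls among cases, which is unlikely if both groups were typed and imputed comparably.

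Carriers are therefore numerous enough, and the result deserves the ordinary weight of a corrected association from one cohort. A Firth fit should return nearly the same odds ratio. It supports an association of DPB1*1501, or its haplotype, with intellectual disability, although it does not establish causation, and selection for significance may have made 1.6 somewhat high.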